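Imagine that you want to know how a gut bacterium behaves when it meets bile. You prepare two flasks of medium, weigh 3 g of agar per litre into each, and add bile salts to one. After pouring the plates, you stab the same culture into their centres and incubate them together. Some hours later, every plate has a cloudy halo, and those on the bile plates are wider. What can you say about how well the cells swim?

If you announce that bile stimulates swimming, you may be crediting the bacteria for a change in the plate. Bile salts can soften 0.3% agar at concentrations as low as 0.1%, and a softer gel should be easier to cross. That could produce your entire increase, or even cover up a decrease. Growth curves won't reveal it, and a non-motile control may sit still in either gel.

The evidence for softening is qualitative and limited to one bile preparation. There is no correction factor, so you must examine your own materials.

Begin without bacteria. Pour your ordinary control alongside bile plates containing 3.0, 3.5, 4.0 and 4.5 g agar per litre. At assay temperature, see how far identical small beads sink in a set time. If bile makes no difference, you needn't adjust anything.

Otherwise, take the bile recipe whose firmness is nearest the control's. Never choose by halo size, because you would cancel the very effect you came to measure. Equally firm gels can have different pores, so assay the neighbouring agar concentrations too, with and without bile.

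Next, move the exposure off the plate. Grow cells to mid-log phase with and without bile, wash gently, and inoculate identical bile-free plates at once. Both groups now face the same gel. Read them early, and remember that cells may recover once bile is gone. Equal halos cannot rule out an effect during exposure.

Then do the experiment that counts most. Film cells grown and kept in broth with or without bile. Compare the fraction moving and their speed, which is path length divided by time.

Finally, plot halo expansion rate against firmness. If both media share one curve, softening could explain your result. If they separate at similar firmness, you have support for a biological effect, especially when growth is similar and the films agree. With only the original plates, report that spreading changed for reasons still unknown.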